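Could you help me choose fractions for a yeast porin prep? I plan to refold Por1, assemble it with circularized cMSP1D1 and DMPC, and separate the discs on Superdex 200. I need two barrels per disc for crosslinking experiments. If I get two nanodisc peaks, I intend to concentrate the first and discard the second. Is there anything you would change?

Save both peaks until you know what they contain. Human VDAC1 in cMSP1D1 with DMPC/DMPG leaves Superdex 200 with one-copy discs ahead of two-copy discs, so your rule would discard the wanted material in that system. The order for yeast Por1 is unsettled, and you should assume neither.

Collect narrow fractions and make a separate pool from the center of each peak. For a quick indication, remove empty discs and run the pools on SDS-PAGE alongside known amounts of Por1 and scaffold. Convert the band intensities to moles. Because each disc has two scaffolds, average copies per disc equal 2 × (moles of Por1 ÷ moles of scaffold).

Then count barrels in each pool by single-particle cryo-EM. A map at about 7 Å is enough to tell one VDAC1 barrel from two, which gives you a sensible target.

Don't substitute a reference disc made with another scaffold. Mostly one-copy VDAC1 discs in the smaller cMSP1D1ΔH5 run at roughly the same position as two-copy cMSP1D1 discs. Use whichever Por1 pool shows two barrels for your crosslinking.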